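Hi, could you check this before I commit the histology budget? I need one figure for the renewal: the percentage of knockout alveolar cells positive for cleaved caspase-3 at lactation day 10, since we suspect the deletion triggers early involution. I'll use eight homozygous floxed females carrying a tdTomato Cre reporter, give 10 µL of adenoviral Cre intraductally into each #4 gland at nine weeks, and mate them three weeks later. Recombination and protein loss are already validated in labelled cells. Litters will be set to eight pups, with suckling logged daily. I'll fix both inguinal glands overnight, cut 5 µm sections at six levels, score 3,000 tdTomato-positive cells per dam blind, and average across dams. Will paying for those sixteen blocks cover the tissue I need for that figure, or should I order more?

Eight dams with two glands each make sixteen blocks, so the question is whether those blocks can supply enough of the right cells. Adenovirus is diluted as the epithelium expands in pregnancy, but recombination is permanent, so descendants of transduced progenitors keep both the deletion and the label. Protein loss in labelled cells is already validated. At six levels through two glands, 3,000 cells means about 250 labelled cells per section, a modest demand on densely packed lactating tissue. If labelling is sparse, the same blocks can be recut.

Rare events could make the estimate noisy. At an assumed frequency of 1%, however, each dam contributes about 30 positive cells, which is adequate for a mean across eight animals. Dying cells are shed and cleared, so the figure will be a day 10 snapshot and will not measure cumulative loss, but a snapshot is what was asked for.

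The injection could itself cause cell death. Acute viral inflammation should have subsided in the seven weeks or more before harvest. Milk stasis deserves more thought, because involution is triggered locally and an injured or neglected teat could produce it in a dam that otherwise nurses well. Standardised litters and daily logging reduce that risk, and nothing stated suggests teat damage. Stasis would also affect labelled and unlabelled cells alike, so the mosaic glands contain their own check.

That leaves the possible need for separate control animals. Injected reporter mice without the floxed allele would be needed to attribute death firmly to the deletion rather than to Cre exposure. The requested figure, though, is the percentage within knockout cells, and additional control blocks would not change it.

The sixteen blocks should cover this figure, with fairly high confidence, and no more need be ordered. Scoring neighbouring tdTomato-negative alveolar cells on the same slides is worthwhile, since it would reveal gland-wide involution at no extra cost in tissue.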